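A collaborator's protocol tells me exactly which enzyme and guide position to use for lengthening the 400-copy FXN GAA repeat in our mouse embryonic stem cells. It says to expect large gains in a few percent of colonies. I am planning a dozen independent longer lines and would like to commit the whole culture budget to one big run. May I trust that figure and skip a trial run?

No, you should measure the yield first, because results for this procedure differ from one lab to another.

The protocol should specify wild-type Cas9 with a single guide cutting 13 bp downstream. In mouse embryonic stem cells with a tract like yours, that break leaves about nine clones in ten at their original length and lengthens a few percent by some 100–240 repeats. The gentler D10A nickase gives no detectable lengthening. That settles which enzyme to start with, but your budget depends on the exact rate. Twelve lines would take about 300 clones at 4%, and about 1,200 at 1%.

Prepare a mock sample, a wild-type sample and a D10A sample, keeping the guide the same for both enzymes. Size about 96 colonies from each by PCR next to the parent line, and count only gains that long-read sequencing confirms. If the first cut plate has none, continue to about 300 before changing guides.

Run that pilot now, then divide twelve by your confirmed fraction and add a margin to set the size of the big run.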